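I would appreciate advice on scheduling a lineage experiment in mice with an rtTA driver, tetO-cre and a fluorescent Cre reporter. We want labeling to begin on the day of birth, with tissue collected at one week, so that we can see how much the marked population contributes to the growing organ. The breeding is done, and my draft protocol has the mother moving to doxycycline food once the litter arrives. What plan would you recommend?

Nursing pups get their mother's doxycycline through milk, which probably supplies too little, so food alone can leave much of your lineage unmarked. Treat the pups directly. Withhold doxycycline during pregnancy, give each newborn one intraperitoneal injection of 100 mg/kg at P0, and feed the mother 625 mg/kg doxycycline chow from then until harvest. Evidence for the improvement is limited to a qualitative report in lung, so pilot this against food alone, comparing the proportion of driver-expressing cells that become fluorescent in your tissue.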